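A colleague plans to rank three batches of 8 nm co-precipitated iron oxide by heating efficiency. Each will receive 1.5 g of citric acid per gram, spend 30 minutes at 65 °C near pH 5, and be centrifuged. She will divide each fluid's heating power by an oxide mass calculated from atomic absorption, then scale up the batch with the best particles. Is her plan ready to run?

Her denominator needs changing. Often about half the iron in such fluids lies outside magnetic particles, so she would underrate them and could mistake magnetic content for particle quality.

She should sweep a measured aliquot of each final fluid to 5.5 T at 250 K, remove water's signal, and take the high-field line's zero-field intercept. Dividing that moment by aliquot volume and an assumed, reported 50 A·m²/kg gives magnetic oxide concentration, c. Atomic absorption then provides a cross-check against 0.7c, the magnetic iron. Rank the batches by power/(c × heated volume).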